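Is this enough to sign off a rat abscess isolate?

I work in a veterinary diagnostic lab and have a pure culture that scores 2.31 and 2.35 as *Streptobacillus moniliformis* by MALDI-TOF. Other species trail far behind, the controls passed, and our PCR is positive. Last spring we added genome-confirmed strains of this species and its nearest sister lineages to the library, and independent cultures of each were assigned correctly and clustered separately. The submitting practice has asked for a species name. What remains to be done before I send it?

You can report *S. moniliformis* after your ordinary checks.

A high score is insufficient when the library lacks the organism's close relatives. A sister species shares many protein peaks with the familiar one and has no entry of its own to match, so it can pass 2.0 under the wrong name even while distant relatives fail. It may share the PCR primer sites too. A lab in that position should report the genus and use sequencing to establish the species.

Your work last spring removed that cause. The nearest lineages now compete for each match, and you have shown that your instrument tells them apart. I would finish as follows.

1. Confirm that this run searched the expanded library. The run report should identify the databases used.

2. Look over the validation record and make sure it covers your current sample preparation. Evidence on false matches is limited and differs between labs, so your local check matters more than anyone else's experience.

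3. Record the culture's purity, the calibration and the control results, as you would for any identification.

4. Read the ranked list for each spot. You want the same top species at 2.0 or above, with a clear lead over the next species under your validated criteria. Your description fits that pattern.

5. Enter the positive PCR as a consistent finding. The validated MALDI-TOF result is what distinguishes the species from its sisters.

6. Issue the report as "*Streptobacillus moniliformis*", stating the method and library version, and archive the spectra.

This isolate needs no gene tree or genome comparison, and a biochemical card would add no reliable discrimination. Save sequencing for a future culture that gives near ties or clusters away from your confirmed strains. Revisit the validation if the library changes or a closer relative is described.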